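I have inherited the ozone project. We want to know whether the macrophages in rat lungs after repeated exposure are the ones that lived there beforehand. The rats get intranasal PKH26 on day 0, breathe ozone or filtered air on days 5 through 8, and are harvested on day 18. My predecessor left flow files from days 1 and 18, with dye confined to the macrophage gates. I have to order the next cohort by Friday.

What worries me is that nobody looked while the lungs were inflamed. In allergen-challenged mice, dendritic cells can pick up this dye temporarily, perhaps by eating labeled macrophages. Both of my existing dates could miss that. I don't know whether it happens in ozone-exposed rats, so I need to sample when turnover should be greatest.

I'll try days 6 and 8, each with four labeled ozone rats, three labeled air controls and an undyed ozone rat for autofluorescence. One negative day wouldn't settle it.

I also need a validated rat panel that separates dendritic cells from macrophages without reference to dye. Clean monocytes and granulocytes can't vouch for them. For every population, I'll record positive counts and positives divided by total cells, since the populations themselves may shrink.

The day 1 files will give me separate alveolar and interstitial baselines. Interstitial labeling wouldn't mean the dosing failed.

If dendritic cells rise above the air controls, I'll exclude them more strictly, see whether the macrophage result holds, and seek independent evidence of residency.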